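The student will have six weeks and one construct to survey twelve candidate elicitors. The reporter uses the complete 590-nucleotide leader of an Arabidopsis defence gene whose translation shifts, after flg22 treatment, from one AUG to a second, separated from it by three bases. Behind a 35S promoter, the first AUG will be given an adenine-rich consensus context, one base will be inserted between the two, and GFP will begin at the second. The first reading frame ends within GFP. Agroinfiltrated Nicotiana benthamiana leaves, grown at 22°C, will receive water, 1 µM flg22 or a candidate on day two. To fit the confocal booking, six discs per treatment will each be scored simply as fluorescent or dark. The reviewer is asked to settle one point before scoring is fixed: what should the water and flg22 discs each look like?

Your intended result is dark with water and fluorescent with flg22, but that needs the first AUG to capture almost every ribosome. Start with the transcript. The 35S promoter will supply plenty, and although a stop inside GFP could trigger nonsense-mediated decay, that would reduce the message without abolishing it. The long leader might restrain scanning, but it permits translation in the native gene.

Ribosomes then reach your improved first AUG. The inserted base puts it out of frame with GFP, so there is no fluorescent fusion. They terminate beyond the GFP start, making reinitiation an unlikely source of much signal. So far, the design holds.

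But even a strong context lets some ribosomes past, and with only four bases between the codons, the first loses some of its priority because small movements of the scanning complex let it sample both. Any ribosome choosing the second makes complete GFP. That protein is stable and has two days to accumulate before you treat, so a modest leak should be visible by confocal microscopy.

Could Agrobacterium trigger the switch beforehand? Its flagellin largely escapes recognition, though other components can elicit defence. That is only a risk, and it would add to the background. N. benthamiana does perceive flg22, but your altered context and spacing might weaken the switch. Even then, the GFP already made would remain. A working switch and a failed one would therefore probably receive the same score, as would all twelve candidates.

I expect both the water and flg22 discs to be fluorescent. I am fairly confident of that, and much less sure that flg22 will be measurably brighter. Replace fluorescent or dark scoring with intensity measured at fixed, unsaturated settings, and run water against flg22 on matched leaves in the first week to see whether the difference is large enough to screen with.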